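A dark clump of nuclei, dear student, may be all that remains of cells fused by a fluorescent reporter virus. They lose their glow as they die, so counting only bright cells misses the furthest advanced infections.

Similarly, some treatments silence a mouse neuron's identifying marker, yet a label dependent on that gene's activity still tags it, possibly because the labelling enzyme lingers. Rejecting such neurons as mistakes understates the effect. Both counts demand a signal that affected cells have lost.

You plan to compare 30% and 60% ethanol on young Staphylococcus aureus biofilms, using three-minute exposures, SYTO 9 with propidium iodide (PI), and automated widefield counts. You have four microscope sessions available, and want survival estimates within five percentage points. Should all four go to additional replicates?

Your damage count also demands something losable, since PI needs nucleic acids inside the cell. Emptied bacteria would be your dark clumps, and replication would merely tighten the error bars around inflated survival.

Unlike those clumps, yours may still shine. SYTO 9 clings to the perimeter despite PI, so apparently empty cells can leave green rings that your software calls live. Unless PI stains much extracellular material, green sets only a maximum for survival, and red a minimum for damage.

Labs disagree about this, so spend your first session examining green cells by structured illumination. Measure the hollow share at each concentration, count those cells as damaged, and calculate replicate numbers from the corrected fractions. Schedule colony counts alongside.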